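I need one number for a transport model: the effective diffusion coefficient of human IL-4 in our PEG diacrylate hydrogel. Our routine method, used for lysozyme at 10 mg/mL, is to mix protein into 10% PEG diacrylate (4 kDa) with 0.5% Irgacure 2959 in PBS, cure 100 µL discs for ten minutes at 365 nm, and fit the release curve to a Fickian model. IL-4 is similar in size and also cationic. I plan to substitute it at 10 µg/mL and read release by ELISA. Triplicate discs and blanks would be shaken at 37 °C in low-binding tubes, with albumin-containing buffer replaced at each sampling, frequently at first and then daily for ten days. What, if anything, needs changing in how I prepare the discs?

Similar size and charge make lysozyme a sensible guide to how IL-4 should move through the mesh, so let's look at what the thousandfold drop in concentration changes. Each disc holds 1 µg, and releasing even 1% into a millilitre gives 10 ng/mL, which is ample for ELISA. Albumin and low-binding tubes address losses during release, and replacing the buffer maintains the sink.

But the protein is also there during curing. Your 0.5% Irgacure is about 22 mM. Lysozyme at 10 mg/mL is about 0.7 mM, whereas IL-4 would be about 0.7 µM, so you go from roughly thirty initiator molecules per protein to thirty thousand. Acrylates will take most of the radicals, but side reactions that barely dent the lysozyme pool could oxidise much of the IL-4 or tether it to the network. Tethered protein won't leave, damaged protein may escape the ELISA, and the albumin arrives too late to protect either.

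Could you just normalise to whatever comes out? Only if enough survives and it diffuses like untouched IL-4, which a good Fickian fit wouldn't establish. Adding carrier protein before curing might help, but protection would be uncertain and the network could change. Since you only need a diffusion coefficient, you can avoid the exposure altogether by loading afterwards.

That does require uniform loading. For a disc 1 mm thick and an illustrative coefficient of 10⁻⁸ cm²/s, equilibration takes about four or five days, and doubling the thickness quadruples that.

So I'd cure the discs without IL-4, wash and swell them, then soak them in IL-4 with albumin. Confirm equilibration by checking that two well-separated soak times give the same total release. Then run your release schedule as planned, fitting with the swollen dimensions and the measured releasable amount.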